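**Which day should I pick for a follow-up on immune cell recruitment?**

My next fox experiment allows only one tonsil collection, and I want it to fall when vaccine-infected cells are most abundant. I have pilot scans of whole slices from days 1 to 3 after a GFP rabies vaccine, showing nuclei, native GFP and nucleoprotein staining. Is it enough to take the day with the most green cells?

**Best answer:** That could make you sample too early. Both signals mark the same cells on day 1, but nucleoprotein builds up from day 2 and some intensely stained cells aren't green. Requiring double positivity misses them too.

Rescore your scans from the nucleoprotein channel, including every nucleated cell with cytoplasmic signal above unvaccinated and secondary-only backgrounds. Divide by the full scanned volume and choose the day with the highest density across animals. Log GFP separately to see how many cells it misses each day, as that hasn't been reliably quantified.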